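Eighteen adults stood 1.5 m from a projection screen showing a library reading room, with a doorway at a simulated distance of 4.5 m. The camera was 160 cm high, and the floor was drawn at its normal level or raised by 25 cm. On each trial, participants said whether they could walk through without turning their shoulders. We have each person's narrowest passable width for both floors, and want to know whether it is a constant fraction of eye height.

The usual denominator is G, camera height minus floor rise, but this assumes that people experience their eye level at the vanishing point. They may place it well above or below.

With the screen at distance d and the doorway at D, similar triangles put the doorway base Gd/D below the vanishing point. If perceived eye level lies v above that point, its screen height over the base is h = Gd/D + v. Experienced eye height is therefore

H = hD/d = G + vD/d.

Suppose critical width follows A = kH. Then A/G = k(1 + vD/(dG)). Raising the floor reduces G and can increase v, so A/G can climb even under perfect scaling.

Because v depends on the person and scene, it must be measured. After the judgments, keep posture and viewing geometry unchanged and have everyone set a horizontal line to their apparent eye level. Average eight settings per floor, alternating top and bottom starts, and calculate H = 3h here.

Report A/H and A/G, with confidence intervals for their within-person changes. Evidence that A/H stays constant is limited, and this comparison tests it.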